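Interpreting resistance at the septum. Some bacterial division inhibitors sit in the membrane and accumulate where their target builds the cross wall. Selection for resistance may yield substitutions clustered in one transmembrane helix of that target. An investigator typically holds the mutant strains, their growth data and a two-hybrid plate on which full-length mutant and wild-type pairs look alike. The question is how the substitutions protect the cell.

Such a plate cannot establish that the inhibitor still finds its target, because colour may persist after septal recruitment has failed. How often this happens, and why, is unknown, so check directly. In strains carrying only the resistant allele, score marked division rings for fluorescent inhibitor, verifying that the fusion is intact and equally abundant. Then retest binding using just the segment sufficient for localization, where a stable one exists. Diffuse inhibitor, reduced segment binding and normal length without inhibitor point to impaired recruitment. Persistent recruitment or short cells justify exploring tolerance or hyperactivation.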